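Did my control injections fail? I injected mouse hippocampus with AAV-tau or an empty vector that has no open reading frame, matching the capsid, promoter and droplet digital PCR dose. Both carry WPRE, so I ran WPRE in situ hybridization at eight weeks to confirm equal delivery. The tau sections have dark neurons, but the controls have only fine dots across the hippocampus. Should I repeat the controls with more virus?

Don't raise the dose on that evidence. Expect weaker, punctate signal from a non-coding vector, probably because its RNA stays nuclear or decays faster. Coding transcripts fill cells and can look stronger even at a lower dose and after neuron loss.

Set a threshold that detects single dots against uninjected tissue. Across serial sections, outline the hippocampal territory containing labeled cells and divide by total hippocampal area. Dots throughout are consistent with successful delivery. Evidence for this pattern is limited, so confirm equal delivery by measuring tissue vector DNA in animals sampled before degeneration.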